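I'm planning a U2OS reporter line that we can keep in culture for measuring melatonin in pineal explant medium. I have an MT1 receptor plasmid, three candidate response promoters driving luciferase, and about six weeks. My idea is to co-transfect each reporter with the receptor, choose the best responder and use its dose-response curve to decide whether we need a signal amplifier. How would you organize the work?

Keep the first screen, since transient cells at a high melatonin dose are a workable way to find a responsive promoter. Make the amplifier decision later, with the receptor integrated.

My reason comes from the AT1R angiotensin II sensor in HEK-293T cells. There, co-transfected cells need over a hundred times more ligand for a half-maximal response than a selected receptor-integrated pool, even one with a transient reporter. Whether that carries over to MT1 and your promoters in U2OS is uncertain, so build in a check.

1. While screening promoters, integrate MT1. Sleeping Beauty transposition with around ten days of antibiotic selection is a practical route to a pool.
2. Give the pool your chosen reporter transiently, and give parental cells that reporter plus MT1. Keep total DNA, medium and timing identical.
3. Run complete melatonin curves together, repeat them, and see whether the half-maximal concentrations differ beyond the scatter between runs.

Don't stake your six weeks on tuning plasmid ratios, because better fold induction need not mean better sensitivity. Leave the amplifier unbuilt until you have seen how the pool responds at explant concentrations.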